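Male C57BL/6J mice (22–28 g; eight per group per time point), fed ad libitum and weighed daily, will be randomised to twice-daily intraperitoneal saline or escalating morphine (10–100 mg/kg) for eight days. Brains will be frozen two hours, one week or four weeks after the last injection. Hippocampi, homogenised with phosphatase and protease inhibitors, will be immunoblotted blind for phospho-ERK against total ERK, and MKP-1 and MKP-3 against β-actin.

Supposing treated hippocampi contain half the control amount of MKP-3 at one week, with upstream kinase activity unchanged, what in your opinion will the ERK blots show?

Let's draw the balance: MEK phosphorylates ERK, and MKP-3 removes those phosphates. With input fixed, halving MKP-3 could roughly double phospho-ERK if it did all the removal. If it did half, we'd get about a one-third rise.

Now suppose we got a misleading answer despite clean controls. Working backwards, we reach the interval between killing and freezing, when ERK phosphorylation changes quickly. Total ERK and actin wouldn't reveal that, and inhibitors added later can't undo it. However, erasing the difference would take slow or unequal handling, and nothing here suggests either.

Could weight loss mislead us? This regimen will cause some, but at one week freely fed mice should be recovering, which the daily weights will show. To reverse our prediction, metabolism would have to lower kinase input, which we've held constant, or substantially increase other phosphatases. We have no particular reason to expect that, and the MKP-1 blot checks one candidate.

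So we expect a higher phospho-ERK to total ERK ratio at one week, probably by tens of percent and up to roughly twofold, with total ERK essentially unchanged.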